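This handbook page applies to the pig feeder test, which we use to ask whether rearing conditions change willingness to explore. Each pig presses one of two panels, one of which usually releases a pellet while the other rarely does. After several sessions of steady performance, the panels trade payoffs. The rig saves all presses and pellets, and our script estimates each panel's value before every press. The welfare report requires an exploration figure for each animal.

The natural first move is to count presses on the lower-valued panel, perhaps only late in testing. After the trade, however, that is usually the pig's accustomed panel, and habit can keep drawing presses long after values have adjusted.

1. Take the main figure from the steady sessions before the trade, dividing lower-valued presses by all presses. Habit and value agree there, so persistence does not inflate it.

2. Identify each pig's preferred panel in those sessions, because this gives the direction of its habit.

3. After the trade, report for each panel how often it was pressed while valued lower, out of how many opportunities. Pooling would hide the direction, and the newly better panel will offer few opportunities.

4. Compare rearing groups in both periods, since general randomness should affect both. A later excess only on the accustomed panel suggests habit or slow relearning.

5. Repeat the analysis on simulated pigs differing only in habit, then only in randomness, because this procedure is unvalidated. If they are indistinguishable, write "lower-value choice rate" and give both readings.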